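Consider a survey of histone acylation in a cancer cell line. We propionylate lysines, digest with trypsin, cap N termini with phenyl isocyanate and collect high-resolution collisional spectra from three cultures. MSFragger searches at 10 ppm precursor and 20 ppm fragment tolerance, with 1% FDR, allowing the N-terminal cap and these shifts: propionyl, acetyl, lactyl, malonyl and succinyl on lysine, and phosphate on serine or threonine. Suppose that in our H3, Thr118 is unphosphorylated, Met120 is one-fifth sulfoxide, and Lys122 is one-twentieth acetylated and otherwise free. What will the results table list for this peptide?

We would expect the capped peptide VTIMPKDIQLAR to appear in two forms, mostly propionylated at Lys122, which marks the originally free lysine, and occasionally acetylated.

However, we have left methionine oxidation out of the search. Propionyl (56.026 Da) plus oxygen (15.995 Da) has exactly the elemental composition of lactyl (72.021 Da), so no precursor tolerance can separate them. About 19% of our peptide carries this combination. Could the fragments prevent the mistake? Only cleavages between Met120 and Lys122, giving b4, b5, y7 and y8, distinguish the assignments. The rest of both series matches, and the correct candidate is never offered. The match will probably pass 1% FDR, since it scores far better than a decoy, and all three cultures will repeat it.

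We should search again allowing methionine oxidation, then check for y7 and y8 at their propionyl masses and for the sulfoxide's 64 Da neutral loss. As it stands, our table will most likely list propionyl, acetyl and a false lactyl mark at Lys122, with no phosphate.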